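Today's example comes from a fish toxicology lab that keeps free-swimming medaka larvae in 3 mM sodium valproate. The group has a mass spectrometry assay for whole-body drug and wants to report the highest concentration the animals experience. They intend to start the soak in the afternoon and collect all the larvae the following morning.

Morning may be too late. Larvae have working livers and kidneys, and their uptake and elimination rates can change while the bath stays constant. In week-old zebrafish, expect valproate to run roughly 1 : 3 : 1 at five minutes, one hour and eighteen hours, reaching only 1–3% of a millimolar bath. Findings vary between laboratories, and medaka may differ, so test this yourselves. Sample those times plus thirty minutes, three hours and eight hours, calibrate down to 0.1% of the bath, and report the highest level you observe.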